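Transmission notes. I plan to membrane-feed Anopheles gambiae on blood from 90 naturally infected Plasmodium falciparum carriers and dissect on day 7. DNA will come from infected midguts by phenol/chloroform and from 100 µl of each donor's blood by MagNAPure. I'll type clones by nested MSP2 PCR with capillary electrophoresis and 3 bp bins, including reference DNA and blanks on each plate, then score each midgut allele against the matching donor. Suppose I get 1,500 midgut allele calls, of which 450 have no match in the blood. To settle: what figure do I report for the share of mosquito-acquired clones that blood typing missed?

Your comparison is one-sided, so typing errors would not simply cancel: any spurious midgut allele counts as a miss in blood. It is therefore worth asking whether MSP2 typing could manufacture the mismatches. Midgut extracts differ in containing mosquito DNA and possibly phenol, but carryover mostly causes failed amplification, and nested primers make mosquito products unlikely. Both sample types are sized as diluted PCR products against an internal standard, so extraction should barely shift them. Sizing precision is normally better than 1 bp, and your reference DNA will reveal drift between plates.

Stutter, bin-edge splits and occasional new lengths from meiotic recombination could add some false mismatches. However, it would take 100 spurious calls just to lower the figure from 30% to 25%, and hundreds to explain it away. That is unlikely with ordinary peak filtering and clean blanks. You can check in the existing traces that unmatched alleles are not mostly one bin from a blood allele or in the shadow of a larger peak.

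The more substantial difference is that blood presents all clones together, with rare ones outcompeted in PCR, whereas a midgut contains a few clones expanded in oocysts. A clone circulating as sparse gametocytes can therefore transmit without being called in blood. That is a real miss by blood typing, which is exactly what you are measuring.

Report 30% (450 of 1,500), described as the share of clone detections in mosquitoes that were not detected in the matching donor's blood by this MSP2 assay, with a confidence interval clustered by donor. A clone found in ten mosquitoes counts ten times here, so a figure for distinct clones would require collapsing the calls to unique donor–allele pairs. The result shows that these clones went undetected, without implying that they were absent from the blood.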